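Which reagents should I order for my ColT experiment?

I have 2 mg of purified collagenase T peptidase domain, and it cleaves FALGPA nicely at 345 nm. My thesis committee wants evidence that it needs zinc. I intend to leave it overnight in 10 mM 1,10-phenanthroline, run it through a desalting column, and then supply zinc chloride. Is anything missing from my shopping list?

Add EDTA and calcium chloride. Phenanthroline is tempting because it spares calcium, but overnight exposure costs this domain about half its activity, and zinc, calcium or both will not bring it back. You could wrongly conclude that zinc is irrelevant. The loss caused by EDTA is reversible, provided you return both metals.

Keep one portion in 10 mM EDTA overnight at 4 °C and another without chelator. Desalt each into 250 mM Tricine, 400 mM NaCl, pH 8.2, and dilute to 0.1 mg/ml. Split each four ways: no metal, 10 µM ZnCl₂, 10 mM CaCl₂, or both. After 30 minutes at 4 °C, assay about 10 µg/ml enzyme in matching buffers at 25 °C. Call the unchelated portion with both metals 100%.

Expect considerable activity to survive EDTA. Either metal alone should do little, while the pair should raise the rate roughly fourfold.

Other labs have had mixed results, so confirm recovery on a small aliquot before committing your 2 mg.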